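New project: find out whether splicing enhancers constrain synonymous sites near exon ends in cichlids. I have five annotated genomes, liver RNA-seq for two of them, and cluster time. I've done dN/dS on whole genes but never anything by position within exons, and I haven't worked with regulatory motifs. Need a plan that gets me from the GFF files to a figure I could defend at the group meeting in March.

I'd test whether fourfold degenerate sites diverge less inside enhancers than outside, at matched distances from junctions. Pool sites across exons, because individual exons carry too few changes for dS.

First, take one transcript per gene with AGAT, find single-copy orthologues with OrthoFinder, and align codons with MACSE. Keep internal coding exons of at least 100 nt with conserved boundaries, and check junctions against STAR alignments of your liver reads. Count substitutions early: if all five are from one lake radiation, you'll probably need an outgroup such as Nile tilapia.

Next, record each site's distance to the nearest junction, excluding the three terminal bases, which belong to the splice site. Label enhancer overlap using human RESCUE-ESE hexamers, with INT3 and the hexamers shared by human and zebrafish as sensitivity checks. The full zebrafish list may mislabel sites, as it's C-rich and favours amino acids avoided near fish exon ends. The other sets are unproven in cichlids, so first check that they favour the amino acids enriched near your junctions. Use reconstructed ancestral or outgroup sequence for labelling, since requiring motifs in every species builds in conservation.

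Compare sites matched for base and CpG context, then repeat with 1,000 random motif sets of matched composition. That answers the likeliest objection, mutation bias.

For the figure, plot enhancer and other site divergence in 10 nt bins out to 70 nt, separately for each exon end, with intervals from bootstrapping genes. Add a panel showing the observed difference against the random sets. Get one chromosome working end to end first, and leave February for controls.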